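At first glance I'd have counted near-complete coupling of a nanobody to liposomes as success. But the reduction that prepares this small binding protein can be overdone, probably opening an internal bond and creating extra attachment points. Plenty couples, while less is anchored just once, as intended.

My reading on vessel chips has the same shape. Medium from tumour cultures makes the vessels tumour-like, but large doses, probably by overstimulating them, spoil flow while markers keep climbing. Both times, a convenient indicator conceals an overshoot.

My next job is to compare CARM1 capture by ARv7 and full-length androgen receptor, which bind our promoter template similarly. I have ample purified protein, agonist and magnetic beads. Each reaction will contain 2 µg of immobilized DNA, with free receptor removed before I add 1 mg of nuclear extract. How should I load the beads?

Filling the DNA is tempting, but would mean trusting another intermediate indicator. Occupancy is my coupling efficiency, and recruitment is my flow. Too much ARv7 could make it look feeble. I can't borrow either mechanism, and sequestration by released receptor is only a possibility.

What matters is that more factor can bring down less coactivator, even short of capacity and with free receptor gone. I'll test each isoform through the full assay, halving from 4 to about 0.06 µg, with a no-factor control. Using a shared coactivator other than CARM1 as my benchmark, I'll pick each one's lowest near-maximal input, even if they differ several-fold.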